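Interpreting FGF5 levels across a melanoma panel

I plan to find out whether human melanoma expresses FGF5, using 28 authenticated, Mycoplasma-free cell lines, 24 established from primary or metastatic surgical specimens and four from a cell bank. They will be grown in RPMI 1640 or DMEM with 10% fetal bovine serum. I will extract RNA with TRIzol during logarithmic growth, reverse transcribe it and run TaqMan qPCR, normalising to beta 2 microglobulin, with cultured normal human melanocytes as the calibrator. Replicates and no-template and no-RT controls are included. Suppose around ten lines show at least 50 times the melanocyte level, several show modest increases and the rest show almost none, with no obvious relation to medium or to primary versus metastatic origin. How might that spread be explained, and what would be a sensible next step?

Relative qPCR works best in cells with a steady reference gene and clean RNA, and melanoma can challenge both assumptions. Beta 2 microglobulin is sometimes reduced or deleted during immune escape, which would inflate apparent FGF5. However, creating a 50-fold increase requires the reference to shift by nearly six cycles. That could happen in an occasional line, but is unlikely in ten, and would be obvious in the raw Ct values at equal RNA input. Smaller shifts could reorder your modest expressers.

Melanin can also accompany RNA through TRIzol and inhibit reverse transcription or PCR. Normalisation cancels the shared part of that inhibition, so it is unlikely to generate this range, although a dilution series is worthwhile for visibly brown preparations. Finally, if melanocytes barely express FGF5, their late Ct makes the exact fold changes uncertain. That rescales every line equally and leaves the spread intact.

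The likeliest explanation is therefore real heterogeneity, with roughly a third of your lines strongly expressing FGF5. Differences in differentiation state, upstream signalling, copy number or promoter methylation could underlie it, and none need track medium or primary versus metastatic origin. I would confirm the ranking with two further reference genes, then measure FGF5 protein in lysates and conditioned medium from a few high and low lines. Staining melanoma sections alongside naevi would show whether expression also occurs in patients. If it does, knockdown in high lines and overexpression in low ones would test whether it matters for growth.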